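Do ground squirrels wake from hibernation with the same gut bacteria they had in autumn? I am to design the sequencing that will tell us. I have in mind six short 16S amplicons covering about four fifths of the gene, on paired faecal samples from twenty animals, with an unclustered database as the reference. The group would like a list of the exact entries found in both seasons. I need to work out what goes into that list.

References that agree at every base I read are indistinguishable. Six regions make those sets much smaller, but for one such panel against unclustered Greengenes, only about 40% of entries end up alone. The same top hit in autumn and spring could therefore stand for two different sequences.

My first task is to count this for my primers, read length and database. I will expand entries with up to three ambiguous bases, throw out those with more, and keep distinct sequences. Then I will simulate amplification with at most two mismatches per primer and clip the products to my reads. Grouping identical entries, with one more region each time, gives me the fraction left alone and the value of each extra PCR.

For the squirrels, I will sort reads by primer, match them and fit abundances over all regions at once. Each group gets an effective candidate count, the exponential of its Shannon entropy.

I will tell my colleagues the unique fraction before we sequence, and list the groups found in both seasons with their ambiguity.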